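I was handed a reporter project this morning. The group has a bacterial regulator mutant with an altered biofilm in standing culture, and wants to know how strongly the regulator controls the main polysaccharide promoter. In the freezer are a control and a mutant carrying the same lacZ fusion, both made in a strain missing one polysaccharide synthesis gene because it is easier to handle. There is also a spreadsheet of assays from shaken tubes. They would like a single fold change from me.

I should take that fold change from strains that still make their matrix, grown the way the biofilm is grown. The freezer pair can answer a separate question, which is whether the two mutations interact.

It is tempting to reason that both strains lack the same gene, so the comparison is fair. But that assumes the regulator behaves identically with and without polysaccharide synthesis. If it doesn't, I could report something like twofold repression where normal cells have next to none, and every repeat would agree with me.

So my first job is construction. I need wild type and mutant, matrix genes untouched, with an identical reporter in one copy. I'll also read the freezer strains' full genotypes, since any other deletion made for convenience needs its own check.

Then I'll grow all four side by side, in independent replicates, without shaking and at the biofilm's temperature in its medium. The spreadsheet can't substitute, because aeration may change the answer.

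The new strains will be sticky. I'll collect film and liquid together, break them up well, and take OD600 from the very suspension I assay. If I still see flakes, I'll measure total protein too, or the clumpier strain could look more active just because I undercounted it. Activity in Miller units is 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

What I hand back is the intact mutant-to-wild-type ratio, its confidence interval and the absolute difference. If it sits near one, I'll say there is no substantial effect and suggest testing other matrix promoters.

Last, I'll examine the interaction term in a two-way ANOVA of log activity. Tight agreement between backgrounds lets us keep the easy strains for this promoter and condition. A wide interval settles nothing. With disagreement, I recheck strains and normalisation and stay with the intact figure.

I shouldn't assume the worst. The evidence for this problem is narrow and its cause unknown, so our strains may be fine.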